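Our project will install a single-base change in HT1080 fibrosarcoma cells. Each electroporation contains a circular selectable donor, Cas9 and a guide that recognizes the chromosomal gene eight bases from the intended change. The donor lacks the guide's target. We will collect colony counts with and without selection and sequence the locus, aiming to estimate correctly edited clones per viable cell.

Reduced yield from pre-cutting, and loss of edits near the cut, are concerns when the donor is opened within its homology and the chromosome stays intact. Here Cas9 breaks the chromosome, and the donor serves as an uncut template. We will therefore keep the edit close to the break, where incorporation is favored, and use the standard analysis.

We will divide resistant colonies by the product of cells plated and plating efficiency, then multiply by the fraction of screened clones confirmed by junction PCR and sequencing.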